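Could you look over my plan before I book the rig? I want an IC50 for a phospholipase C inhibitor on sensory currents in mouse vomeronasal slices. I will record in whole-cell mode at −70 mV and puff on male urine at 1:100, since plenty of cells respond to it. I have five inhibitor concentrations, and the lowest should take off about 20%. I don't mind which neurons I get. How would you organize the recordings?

Change the stimulus before anything else. Urine will give you only a few picoamperes, so your lowest dose would remove less than one and disappear into noise. Holding at −100 mV would still leave a small signal.

Order 17β-estradiol 3,17-disulfate (E1050), and dilute a DMSO stock to 10 nM each day, matching vehicle throughout. Plan around 500 pA in responsive cells, which puts your smallest effect near 100 pA.

Spend your first sessions screening the apical layer with focal 5 s pulses. Expect one responder in ten at best, and possibly far fewer; calcium imaging may help you find them. Use these sessions to verify the amplitude with your mice and internal, because the large currents are documented only in a small set of cells from mutant animals.

In each responder, repeat vehicle pulses to determine the recovery interval, rundown and coefficient of variation (CV). Choose n pulses per condition so that CV × √(2/n) stays below 0.07. Then calculate 1 − I(drug)/I(control) within that cell, check washout, and report the fitted IC50 as apparent.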